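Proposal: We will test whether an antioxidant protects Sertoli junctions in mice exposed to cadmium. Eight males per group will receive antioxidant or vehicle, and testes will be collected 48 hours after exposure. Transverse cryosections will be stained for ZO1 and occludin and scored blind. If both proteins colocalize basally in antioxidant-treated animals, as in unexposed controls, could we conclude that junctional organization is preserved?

Review: Your claim concerns an assembled structure, but your evidence concerns the whereabouts of its components. Such evidence overstates success, because components can be present while a more demanding requirement fails. Zinc-finger protein preparations, for instance, often give the correct band on a blot yet, for unknown reasons, yield no DNA-binding motif.

Basal staining is your correct band, and continuity is the requirement left untested. Sectioning cuts the junctional mesh edge-on, reducing intact and broken networks alike to dots and arcs. You could credit the antioxidant with protection that it never gave.

Because ZO1 and occludin can remain together basally in a fragmented network, you could report only that they stay near the basement membrane. To assess organization, please reserve one testis per mouse for whole-mount tubules stained for ZO1. Collect confocal stacks of the surface, omit the far wall from the projections, and compare cell outlines in several regions per animal. Unexposed controls processed alongside must show continuous borders.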